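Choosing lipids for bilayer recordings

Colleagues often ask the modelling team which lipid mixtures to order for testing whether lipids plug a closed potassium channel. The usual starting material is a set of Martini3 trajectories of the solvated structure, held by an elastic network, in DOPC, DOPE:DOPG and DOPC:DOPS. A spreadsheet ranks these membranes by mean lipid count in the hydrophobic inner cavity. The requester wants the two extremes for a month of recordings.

1. Count cavity water before recommending anything. The network may keep a pore wet that would dry atomistically, and a ranking obtained wet can vanish on drying. Skip the dry runs only if this state is known to stay hydrated.

2. Pair every membrane with a dry copy, so that hydration is controlled. Remove cavity water and give water beads a spherical flat-bottomed GROMACS restraint with a negative radius, referenced to the cavity centre. Try −1.1 nm, adjusting radius and stiffness until the cavity alone stays empty.

3. Restrain both copies' backbones at about 1 kJ/mol/nm², because the sphere cannot follow the protein.

4. Collect tens of microseconds per condition over independent builds, which supply error bars.

5. Count tails and headgroups separately, since a few headgroups amid water do not establish a plug.

6. Rank wet and dry systems separately. If the extremes differ only when wet, tell the requester that the simulations predict no clear contrast for the fully closed channel. That state assignment is tentative and comes from BK alone, so consult atomistic runs where available.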